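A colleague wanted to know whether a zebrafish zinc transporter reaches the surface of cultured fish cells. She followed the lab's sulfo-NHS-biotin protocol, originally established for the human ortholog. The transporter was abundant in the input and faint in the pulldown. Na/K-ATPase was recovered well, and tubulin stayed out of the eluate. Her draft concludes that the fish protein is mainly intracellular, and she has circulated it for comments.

The protocol was established on the human ortholog, and nothing shows that the fish protein can take up the label. Band strength reflects surface abundance multiplied by labeling efficiency, which can differ between close relatives. Mouse TMC1, for example, labels poorly at the surface while human TMC1 labels well. Her recovery and leakage controls cannot detect this.

She should first examine her construct's predicted structure, discounting extracellular lysines that are buried, near the bilayer or salt-bridged. The blot is interpretable if exposed lysines remain and a known surface-localized version labels well above an ER-retained one.

Otherwise, she should image an mCherry fusion with EGFP-CAAX, alongside both controls, using blind cell selection and fixed confocal settings and threshold rules. Each cell's score is the marker intensity in pixels passing both thresholds divided by all above-threshold marker intensity. She should average across independent transfections.

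Because overlap cannot prove insertion, she should also blot isolated plasma membrane, normalize to Na/K-ATPase, probe for ER contamination and compare with the retained control. Until then, the draft should leave the location open.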